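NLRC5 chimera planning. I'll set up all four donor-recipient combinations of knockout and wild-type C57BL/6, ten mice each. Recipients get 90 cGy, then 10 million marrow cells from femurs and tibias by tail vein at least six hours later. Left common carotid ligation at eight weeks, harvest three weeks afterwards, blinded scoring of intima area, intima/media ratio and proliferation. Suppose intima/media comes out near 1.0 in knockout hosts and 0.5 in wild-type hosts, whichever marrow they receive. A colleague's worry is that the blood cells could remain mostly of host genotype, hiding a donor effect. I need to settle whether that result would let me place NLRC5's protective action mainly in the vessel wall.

A phenotype that follows the host points to non-haematopoietic tissue only if donor marrow has actually replaced the host's blood cells. The deciding detail is therefore the radiation dose. Myeloablation in C57BL/6 mice usually takes about 9–11 Gy, or 900–1,100 cGy. The stated 90 cGy is 0.9 Gy, about a tenth of that.

At this dose, much of the host stem cell pool survives and competes with the graft. Ten million marrow cells can give some engraftment, but donor cells would probably remain a minority, roughly a few percent to a few tens of percent. Waiting eight weeks will not correct this, since host stem cells recover too. Knockout grafts may fare worse still, because NLRC5 loss lowers MHC class I on blood cells and could expose them to surviving wild-type natural killer cells, although that is secondary to the dose.

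Knockout hosts would thus retain mostly knockout leukocytes, and wild-type hosts mostly wild-type leukocytes. Ratios near 1.0 and 0.5 regardless of donor could then arise whether NLRC5 acts in the vessel wall or entirely in blood cells. The small shift produced by a minority graft could easily be missed with ten mice per group.

The colleague's worry holds, and the result as planned would not place protection in the vessel wall. The first step is to check whether 90 cGy is a slip for 900 cGy, then use a locally validated ablative dose, often split into two fractions. Donor chimerism of about 90% or more, including myeloid cells, should be confirmed before ligation using CD45.1/CD45.2 or quantitative genotyping of blood. If the pattern persists, it supports action in radioresistant host cells, plausibly the vessel wall, with smooth muscle or endothelial deletion needed to identify the cell type.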